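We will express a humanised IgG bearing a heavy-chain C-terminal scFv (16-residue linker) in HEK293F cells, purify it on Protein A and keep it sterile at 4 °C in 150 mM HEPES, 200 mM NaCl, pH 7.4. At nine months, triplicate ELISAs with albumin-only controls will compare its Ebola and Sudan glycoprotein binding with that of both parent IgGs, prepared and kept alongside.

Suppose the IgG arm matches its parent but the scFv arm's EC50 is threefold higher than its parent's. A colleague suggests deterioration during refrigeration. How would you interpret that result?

The two arms are being compared with their parents on different terms. The IgG arm retains its native Fabs, whereas the scFv has lost its supporting constant domains, gained a linker and been tethered behind the Fc. Changes in domain pairing, epitope access and bivalent reach commonly cost a few-fold in apparent affinity, even in fresh protein.

Could refrigeration produce the same shift? An scFv is usually less stable than a Fab, so storing the parents alongside is not a perfect control. However, explaining a threefold shift through inactivation would require losing very roughly two-thirds of the scFv activity. That is a lot for sterile protein at 4 °C in near-neutral buffer, far below typical unfolding temperatures. The matching IgG arm also argues against bulk aggregation or precipitation, so the damage would have to be both extensive and confined to the scFv.

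I would interpret the result as most likely the ordinary cost of the scFv fusion format. Both arms bind, with the IgG arm fully retained and the scFv arm modestly weaker than its parent.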